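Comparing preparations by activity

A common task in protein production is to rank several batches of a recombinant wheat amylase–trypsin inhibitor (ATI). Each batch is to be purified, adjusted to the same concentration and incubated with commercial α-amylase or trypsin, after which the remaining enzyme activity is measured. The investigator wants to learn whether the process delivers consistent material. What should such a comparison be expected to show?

A quick report that all batches are equivalent may mistake a shared absence of activity for consistency. Recombinant ATIs can be pure and soluble while inhibiting neither enzyme in their name, in which case good and damaged batches give the same reading.

This is true of 0.19, CM1 and CM3 produced in Pichia pastoris SuperMan5. Their very low helix content makes misfolding the probable cause, although an unsuitable assay or enzyme source could also give a negative result. CM3 from human 293T cells likewise inhibits neither enzyme, for unknown reasons, but does inhibit α-glucosidase. ATIs with a verified fold or mixed subunits, or those tested against amylases from other species, may behave differently.

The expected result must therefore be established with the protein in hand.

1. Assay serial dilutions of fresh recombinant protein alongside a native wheat ATI preparation. Include matched buffer and a mock purification.
2. Retain the assay if recombinant inhibition rises with dose and is absent from the buffer and mock. When both preparations fail, investigate the assay, the enzyme source and the native material.
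3. When the native preparation alone inhibits, record a circular dichroism spectrum at 190–260 nm, using a 1 mm path and 10 mM sodium phosphate with no NaCl. Native ATIs are expected to have four α-helices, so scant helix indicates misfolding. A helical protein justifies trying another target, as the native mixture's activity may come from other isoforms or subunit combinations.
4. For 293T-derived CM3, try α-glucosidase as the first alternative, with a known inhibitor as positive control. Do not presume this activity in other ATIs or hosts, or use it to answer a question specifically about amylase or trypsin.
5. Damage a portion of the protein on purpose and assay it beside the fresh material.

Rank the batches only with an assay in which fresh protein gives a dose response and the damaged portion inhibits less.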